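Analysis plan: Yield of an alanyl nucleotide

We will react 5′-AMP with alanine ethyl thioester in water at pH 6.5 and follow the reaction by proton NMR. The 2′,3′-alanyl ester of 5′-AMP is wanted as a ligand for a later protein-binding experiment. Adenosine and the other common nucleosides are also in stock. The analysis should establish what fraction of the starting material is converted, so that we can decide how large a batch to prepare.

Substrate. A 5′-phosphate monoester greatly lowers ester formation at the diol. That misleads when the nucleotide is used to predict the behaviour of RNA's 3′ end, which reacts well. Such work should use the plain nucleoside and, because outcomes vary among labs, compare it with 5′-AMP and a short duplex. Our ligand, however, is the ester of 5′-AMP itself. Its yield is exactly the number we need, and adenosine would give us the wrong compound.

Reaction. We will combine 20 mM 5′-AMP with 200 mM thioester in 0.5–1 M MES at room temperature. The thioester will carry a free amine, because acylating that nitrogen prevents reaction. We will confirm pH 6.5 once everything has dissolved, and prepare a matching blank without thioester.

Measurement. We will record spectra after 18–24 hours, keeping the interval the same for all replicates and allowing enough relaxation time for quantitative integration. The blank will locate the signals of unreacted nucleotide. We will assign the 2′- and 3′-esters from their shifted ribose signals, using a correlation spectrum where peaks overlap.

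Calculation. We will integrate the same proton, such as H1′, in every nucleotide species. Percentage yield equals 100 times the sum of the 2′- and 3′-ester integrals, divided by the total for all nucleotide species. The two isomers interconvert, so they will be counted together. We will report the mean and spread across replicates.

Interpretation. We expect modest conversion, and will not treat it as a sign of a faulty assay or adjust it towards a nucleoside's value. The amount of starting material needed is the required amount of ligand divided by the fractional yield, plus an allowance for purification losses. We will proceed with 5′-AMP and size the batch from its measured yield.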